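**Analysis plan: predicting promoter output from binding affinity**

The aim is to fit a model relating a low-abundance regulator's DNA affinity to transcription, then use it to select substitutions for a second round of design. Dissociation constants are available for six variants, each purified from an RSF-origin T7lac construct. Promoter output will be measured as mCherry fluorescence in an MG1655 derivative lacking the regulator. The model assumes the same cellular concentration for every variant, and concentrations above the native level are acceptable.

Concentrations will be equalized using the existing constructs. Although this host lacks T7 polymerase, high-copy T7lac vectors can provide IPTG-dependent expression exceeding native amounts, so immediate subcloning may be wasted effort. Cultures receiving 0, 3, 5, 10, 15, 100 or 1000 µM IPTG will be immunoblotted at OD600 0.6, with normalization to total protein. Only fluorescence from doses yielding comparable abundance will enter the fit, with dose-matched empty-vector controls. Because supporting evidence is sparse, undetectable or uninducible protein in this pilot will trigger transfer to a host-recognized promoter.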